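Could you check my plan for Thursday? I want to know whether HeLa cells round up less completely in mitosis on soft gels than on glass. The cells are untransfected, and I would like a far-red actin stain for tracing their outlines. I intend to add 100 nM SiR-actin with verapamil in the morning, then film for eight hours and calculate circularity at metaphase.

Change the stain to SiR-XActin and leave out the verapamil. SiR-actin grips and stabilises filaments, and in HeLa cells even 100 nM can cause aggregates and blebs over six hours. With verapamil, blebs can appear within an hour. Your outlines would partly reflect the staining. SiR-XActin is a different compound that binds about 100 times more weakly and labels these cells evenly.

1. Add 1 µM to the medium and incubate for about two hours at 37°C.
2. Film without washing. The signal washes out quickly, so any fresh medium needs probe too.
3. Before Thursday, run a ten-hour pilot on both surfaces with 0.5 µM, 1 µM and solvent alone.
4. Compare blebbing and circularity (4π × area / perimeter²) in transmitted light, and look for fluorescent aggregates or thickened fibres.
5. Keep the lowest dose that outlines most cells and leaves their shapes matching the controls.

Brief polar blebs in anaphase are normal, but blebbing throughout rounding is suspect. The evidence is largely qualitative and comes from the probe's developers, so do run the pilot.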